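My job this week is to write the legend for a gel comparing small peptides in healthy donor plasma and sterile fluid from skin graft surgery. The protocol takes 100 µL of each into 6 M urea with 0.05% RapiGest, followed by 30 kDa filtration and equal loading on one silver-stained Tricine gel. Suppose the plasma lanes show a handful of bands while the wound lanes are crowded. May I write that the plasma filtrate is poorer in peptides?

A thin lane makes me ask first how the sample was extracted. Acute wound fluid can look misleadingly empty after filtration in nothing but urea, giving fewer bands and identifications than it does with RapiGest or trifluoroacetic acid present. If these were urea-only filtrates, I would want fresh extractions before saying that either contained little.

The protocol already puts 0.05% RapiGest into both samples ahead of the filter, though. The step I would ask for is in place. Starting volumes and loading are matched, and the lanes share a gel, so they also share the same stain development. Healthy plasma does give fewer bands than wound fluid under this extraction, which makes the pattern the expected one. Whatever the reason the additive helps, repeating the preparation would just apply the same treatment again.

I can read the gel at face value. I will state the buffer and loading in the legend, write that the healthy plasma filtrate is poorer in detectable peptides than the wound fluid filtrate, and send the figure on.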